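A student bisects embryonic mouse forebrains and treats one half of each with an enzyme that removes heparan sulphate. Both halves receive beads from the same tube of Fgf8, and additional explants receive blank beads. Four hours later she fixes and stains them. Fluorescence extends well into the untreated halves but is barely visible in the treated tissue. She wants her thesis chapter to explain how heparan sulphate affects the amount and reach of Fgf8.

**1. Why can she not yet conclude that Fgf8 spreads poorly in treated tissue?**

She knows only that the sources began equal. Tissue lacking heparan sulphate can cost a bead roughly half its signal over a few hours, while the surrounding profile goes from above control to almost nothing. A late image therefore mixes tissue behaviour with a failing supply and can hide wide initial spread.

**2. What should she collect and calculate?**

Above all, she needs bead measurements and earlier samples. She should fix parallel groups at, for example, one, two and four hours, and quantify a slim band immediately inside each bead's boundary. Saturated beads require a second, briefer exposure applied to every group.

She should then profile the tissue in 10 µm rings over some 200 µm, subtract the matching blank-bead background from both measurements, and use one reference, such as the average first ring of the earliest controls.

Each profile yields an area and a decay fit. Residuals decide between an exponential, which is straight on semilog axes, and a power law, log I = a + b log d. With I as intensity and d as micrometres from the bead edge, b gives the decay and a the log intensity at 1 µm.

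**3. How should she decide what the chapter can claim?**

She first compares bead signals by two-way ANOVA across treatment and time, with confidence intervals. Intercepts provide only a cross-check, since they derive from tissue signal. Matching beads allow area and slope differences to be read as tissue effects. Otherwise she reports the depletion and uses earlier times that do match. Dividing by the last bead reading is unvalidated because it overlooks previous output, and a depleted endpoint alone leaves source and tissue confounded. Any claim of steady state requires agreement between successive profiles within that group.

Depletion may reflect quicker release or poorer stability, and need not account for the whole loss. Its timing rests on limited evidence, so her own series must establish the usable window.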